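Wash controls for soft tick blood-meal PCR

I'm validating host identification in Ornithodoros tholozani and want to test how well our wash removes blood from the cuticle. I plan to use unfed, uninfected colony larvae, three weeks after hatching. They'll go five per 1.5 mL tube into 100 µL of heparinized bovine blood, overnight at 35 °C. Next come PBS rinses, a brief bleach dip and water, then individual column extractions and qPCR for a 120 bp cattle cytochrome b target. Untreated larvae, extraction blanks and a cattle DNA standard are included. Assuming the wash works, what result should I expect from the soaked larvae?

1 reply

It depends on where the blood can get to overnight, so start with how little you could detect. A microlitre of bovine blood holds several thousand leukocytes plus platelets, giving something like a million mitochondrial genomes. One nanolitre therefore carries around a thousand targets, enough to amplify even if only a twentieth of your eluate goes into the reaction.

Background from the larvae is unlikely. They have never fed, carryover from the mother's meal should be negligible, and your untreated group would reveal any cross-reaction. Heparin can inhibit PCR, but the trace accompanying one washed larva through a column should hardly suppress a 120 bp assay. Blood lodged around the leg bases could escape a brief dip, although that would be a wash failure, which you've asked us to set aside.

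What I can't set aside is drinking. These are living, hungry soft tick larvae, old enough to feed and able to finish a meal in minutes without the prolonged attachment hard ticks need. You are putting their mouthparts in blood at nearly host temperature for many hours, with heparin keeping it liquid. Ticks tolerate immersion well, so you can't count on them drowning first. Lack of skin to pierce may deter some, but a full meal is on the order of a hundred nanolitres. One percent of that would be detectable without visible swelling. Bleach won't reach the gut, and one night's digestion won't eliminate such a short target.

So I would expect many of the soaked larvae, possibly most, to be cattle-positive even with a perfect wash, some strongly, while untreated larvae and blanks stay negative. I think ingestion is likely, though I'm much less sure of the proportion, and you couldn't distinguish it from surface carryover. Run the soak with larvae killed beforehand by freezing, using only intact specimens. Those should come out negative if your wash works.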